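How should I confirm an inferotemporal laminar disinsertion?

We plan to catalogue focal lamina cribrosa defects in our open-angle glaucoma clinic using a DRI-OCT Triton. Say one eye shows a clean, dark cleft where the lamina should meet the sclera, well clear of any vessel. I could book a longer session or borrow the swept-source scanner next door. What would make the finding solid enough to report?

Most people would average more frames and then repeat the scan next door. Neither settles it. Conventional OCT can lose returning light whose polarization has changed, producing an upright dark band that imitates disinsertion. It survives averaging, can appear on several B-scans and en face, and can turn up on both machines if both are polarization-dependent. Converting the image to attenuation coefficients leaves it there too.

Spend the session on polarization-diversity OCT instead. With equal reference power in the two orthogonal channels, collect a dense volume and reconstruct it twice from the complex signals. Use |E1 + E2|², which behaves like conventional OCT, to find your cleft again and be sure of the location. Then view that location in |E1|² + |E2|², both in cross-section and en face. This polarization-independent version removes the false band.

The artifact is uncommon, so keep using the Triton to find candidates. Report disinsertion for clefts that persist, drop those that fill in, and list untested ones as "Suspected laminar disinsertion on Triton; birefringence artifact not excluded."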